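A cultured slice of normal mouse cerebellum can carry a full load of scrapie prions for weeks before it detectably loses neurons. Slices that overproduce prion protein deteriorate much sooner. Adapt their timetable to normal tissue, and the experiment ends with no damage for a protective drug to prevent.

Whenever a fast system sets the clock for a slow one, a postponed effect is liable to be reported as no effect.

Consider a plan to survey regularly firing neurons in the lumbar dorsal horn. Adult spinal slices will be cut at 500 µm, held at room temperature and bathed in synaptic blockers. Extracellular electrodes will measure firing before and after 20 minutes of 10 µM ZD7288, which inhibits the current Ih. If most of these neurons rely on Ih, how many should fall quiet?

The interval is inherited from a speedier preparation, inviting the same confusion. Thin, warm slices are the counterpart of the overproducing tissue, and silence is the outcome still to come. Expect too few quiet neurons, although the size of the shortfall is unknown.

Limited measurements put almost complete block in thick, cool spinal slices at 70–90 minutes, with slow penetration a probable contributor. Keep ZD7288 flowing for 90 minutes and take the rate from minutes 85–90. Better still, choose the duration by watching Ih itself disappear under voltage clamp at the same depth, temperature and flow, because steady firing can conceal an unfinished block.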